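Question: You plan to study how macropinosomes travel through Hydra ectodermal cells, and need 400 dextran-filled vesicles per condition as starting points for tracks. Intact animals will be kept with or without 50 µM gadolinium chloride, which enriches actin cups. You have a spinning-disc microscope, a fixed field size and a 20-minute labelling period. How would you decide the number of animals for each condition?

Model answer: The available information describes an unfinished structure, while the experiment consumes finished ones. Anything assessed before its last demanding step can look more productive than it will prove. Microchannels cast in a water-softening polymer composite, for example, copy their mold well but lose much of their depth on soaking and heat sealing. Inspecting them beforehand overestimates flow.

The open cup corresponds to the unsealed channel, since it must still close around its contents. Cups that stall or abort add to a snapshot without supplying anything to track. Dividing the animal number by the cup enrichment would therefore leave the treated condition short of tracks.

In intact Hydra, this dose produces many more cups but no detectable increase in filled macropinosomes after a 20-minute pulse. The reason is unsettled, and a modest change remains possible. I would therefore divide 400 by the vesicles per untreated animal in that field size, and assign the resulting number to both conditions. To obtain the figure, I would pulse with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane and image immediately. I would check the yield in the first treated batch, and use fewer animals only if a parallel cargo pilot, with three preparations of about ten animals per condition, showed a gain.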